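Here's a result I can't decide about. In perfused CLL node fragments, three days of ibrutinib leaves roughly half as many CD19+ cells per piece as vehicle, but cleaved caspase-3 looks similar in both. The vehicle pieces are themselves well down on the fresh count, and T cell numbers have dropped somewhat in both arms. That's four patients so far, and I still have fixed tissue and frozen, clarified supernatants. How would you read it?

My best bet is that ibrutinib is releasing CLL cells into the perfusate by weakening adhesion and chemokine retention, as it does in patients. The losses in both arms suggest background washout or death.

Reduced proliferation could contribute, and endpoint caspase staining can miss earlier killing. Stain the fixed tissue for PAX5 with Ki-67 and TUNEL, which also checks for simple CD19 downregulation. Lower supernatant CCL3 and CCL4 would support BTK inhibition, but clarification removed the cells that could demonstrate egress.

Next time, pellet the effluent daily, rinse the circuit at harvest, and count live and dead CD5+CD19+ cells with beads. Recovering the missing cells alive would establish release. If they aren't there, look for death at 12 to 24 hours. If you use collagen sponges, embed in 0.5% agarose instead to reduce background washout and death. The gel might also trap cells released by ibrutinib, so count those too. For now, report reduced tissue CLL numbers without detectably increased apoptosis.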